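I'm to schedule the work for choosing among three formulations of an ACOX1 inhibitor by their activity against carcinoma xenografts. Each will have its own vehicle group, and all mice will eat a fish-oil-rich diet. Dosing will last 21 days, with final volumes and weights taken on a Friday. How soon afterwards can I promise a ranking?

Excipient effects would be most people's concern, but the separate vehicle groups cover those.

My date depends more on whether gross mass can stand in for one constituent. Whatever else is aboard gets weighed too, and the overstatement is worst where the target is scarcest. Calcium pellets from mild seaweed extracts are like this: weighed as alginate, they can be mostly other material.

So the formulation leaving the least cancer could be the most underrated. With fish-oil feeding, ACOX1 inhibition can deplete cancer cells while tumors stay the same size, probably because fluid, necrosis and perhaps stroma fill in. Weight is likely to mislead as well.

I can't promise Monday, then. I'll book Friday for draining, reweighing and fixing, then allow for sectioning three levels, staining and blind whole-section scoring. The ranking will follow histology's turnaround and use non-necrotic, pan-keratin-positive fraction times drained weight, with size and weight secondary.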